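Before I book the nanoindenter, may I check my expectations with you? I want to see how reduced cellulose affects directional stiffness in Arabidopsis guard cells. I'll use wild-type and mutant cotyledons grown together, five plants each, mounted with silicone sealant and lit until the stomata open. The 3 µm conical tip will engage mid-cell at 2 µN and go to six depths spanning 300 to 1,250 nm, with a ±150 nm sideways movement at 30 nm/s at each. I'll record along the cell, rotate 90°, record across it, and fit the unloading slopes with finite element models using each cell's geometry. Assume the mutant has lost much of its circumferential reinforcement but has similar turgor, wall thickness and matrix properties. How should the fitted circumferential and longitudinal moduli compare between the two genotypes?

Let's draw the guard cell as a pressurised tube with cellulose hoops. The hoops carry circumferential load, while lengthwise stretching depends more on the matrix between them. Pushing sideways in two directions samples different mixtures of those stiffnesses, which the model then separates.

Could we just be measuring friction? Sliding begins when lateral force exceeds the friction coefficient times the normal load. If lateral and normal stiffnesses are comparable, we need a coefficient of roughly 0.5 at 300 nm depth but only about 0.12 at 1,250 nm, with the preload and dimple helping further. We might get some slip at the ends of the shallowest sweeps, but the contact grips again on reversal, where we take the unloading slope. Gross sliding would show as a force plateau, so it is unlikely to fool us.

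What else differs between genotypes? Mutant cells may be fatter or open differently, and that wouldn't cancel in a ratio of raw stiffnesses. However, we model each cell's geometry, and turgor and thickness are similar by assumption. With similar matrices and the same speed, viscoelastic effects should also be comparable. Remaining model errors could shift absolute values, but would have to be strongly genotype-specific to hide a major loss of reinforcement.

So we expect the wild type's circumferential modulus to be well above its longitudinal one. In the mutant, the circumferential modulus should be markedly lower and the longitudinal modulus should change comparatively little, bringing their ratio closer to one.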